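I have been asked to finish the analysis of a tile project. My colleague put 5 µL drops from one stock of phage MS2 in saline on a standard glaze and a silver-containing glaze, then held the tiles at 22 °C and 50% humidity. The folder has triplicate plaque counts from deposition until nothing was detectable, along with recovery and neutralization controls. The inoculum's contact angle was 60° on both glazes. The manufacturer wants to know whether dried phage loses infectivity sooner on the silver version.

A rushed ranking can credit a glaze's chemistry with a difference that really comes from drop shape. That happens when liquid beads on one surface and spreads on another. The beaded deposit holds more infectious units per wetted area and stays detectable longer, even though the pipette delivered the same dose. In that situation I would need to match densities before saying anything about the glaze itself.

Here, though, both contact angles are 60°. Using r³ = 3V sin³θ / [π(2 − 3cosθ + cos³θ)] with V = 5 µL, I get a radius near 1.7 mm and a footprint of about 9 mm² on either tile. Stock and volume are also the same, so concentration × volume / wetted area is already equal. Identical drops were the right design, and I can analyze the counts as they stand.

First I will read the controls, to confirm that phage is recovered comparably from both glazes and that silver does not keep acting in the eluate. Then I will convert the counts to infectious units per tile and apply one detection limit, treating plates without plaques as below that limit.

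Next I will fit log titer against log time for each glaze, leaving out time zero and allowing the curves to bend. I will find where each crosses the limit and report those times and their ratio, all with confidence intervals.

If the silver glaze reaches the limit clearly sooner, I can call that a material effect. Metal ion release can shorten survival at equal wettability, although these counts alone would not prove the mechanism. My report will give the dose, footprint, temperature and humidity, and will restrict the conclusion to this phage dried from saline on clean tiles. There is no reason to repeat the inoculation.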